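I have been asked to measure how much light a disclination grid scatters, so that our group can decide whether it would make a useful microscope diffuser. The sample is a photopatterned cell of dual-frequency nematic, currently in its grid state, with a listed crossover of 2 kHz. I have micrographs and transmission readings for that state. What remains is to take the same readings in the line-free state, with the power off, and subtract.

My subtraction needs a truly clear reference. Low-frequency drive would stand the director upright, but the grid could partly return at zero field, contaminating my baseline. I should destabilize the lines first. I will sweep from 6 kHz down to 1 kHz at about 8 Vrms over tens of seconds, since strong director fluctuations near crossover break up the network. Then I will hold at 1 kHz until the cell is upright and clear, and switch off. Success isn't guaranteed, so I will inspect the relaxed cell without polarizers before recording anything.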